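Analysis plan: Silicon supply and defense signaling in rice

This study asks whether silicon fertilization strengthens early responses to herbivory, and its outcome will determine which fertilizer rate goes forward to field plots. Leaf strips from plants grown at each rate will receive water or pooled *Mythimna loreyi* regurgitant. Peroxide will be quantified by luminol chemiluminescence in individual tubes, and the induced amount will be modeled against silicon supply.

All regurgitant will be dialyzed at a 3.5 kDa cut-off, and only readings obtained with the retained fraction will enter the model. Crude material depresses luminol emission even at 1:500 and could erase the measurable burst at every rate, making silicon appear ineffective. We will not substitute heating, which is unlikely to remove a small inhibitor, or dilution, which also lowers the elicitor dose.

Each batch will be tested at working strength without tissue, five minutes after a 2 µM H2O2 spike. Recovery will equal (spiked sample − unspiked sample) / (spiked water − unspiked water). Values well below one will prompt further dialysis and standards made in the same preparation.

Rested strips will be treated at 1:100, corrected for swelling, and sampled beforehand and at one, three and five hours. After calibration and baseline subtraction, the outcome will be the difference from water controls grown at the same silicon rate.

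Any silicon effect will be reported for the high-molecular-weight fraction only, because dialysis can also remove small elicitors.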